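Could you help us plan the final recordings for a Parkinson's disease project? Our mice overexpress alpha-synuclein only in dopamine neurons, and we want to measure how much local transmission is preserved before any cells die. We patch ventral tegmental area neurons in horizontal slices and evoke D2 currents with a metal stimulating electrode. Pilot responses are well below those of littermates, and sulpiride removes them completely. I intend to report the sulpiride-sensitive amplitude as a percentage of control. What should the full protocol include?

Above all, record both groups in the α2 agonist UK14,304 and base your percentage on the current that resists it. Your electrode activates norepinephrine fibers as well as dopamine neurons, and your transgene is absent from those fibers. Their transmitter acts on D2 receptors, so sulpiride removes both components together. A modest contribution in healthy tissue can become roughly half of a severely reduced response. That estimate rests on limited evidence from the nigra, so use the following sequence to establish it for your region.

1. Patch a single neuron in each slice, with blockers of AMPA, NMDA, GABA-A and GABA-B receptors present. Allow at least five minutes after break-in.
2. Deliver five pulses at 40 Hz and 250 µA every minute. Call the mean of three steady peaks B.
3. Perfuse 1 µM UK14,304 for about eight minutes to engage the fibers' inhibitory autoreceptors. Call the mean of three plateau peaks U.
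4. Replace it with 1 µM idazoxan for about eight minutes and average three more peaks. A return toward B argues against rundown.
5. Average by mouse, then by group. Report 100 × mean U(transgenic) / mean U(littermate), with an interval from bootstrapping mice, next to the ratio of B values.
6. Examine B − U and (B − U)/B. A spared input predicts similar losses in picoamperes but a greater fractional loss in transgenics. Matching fractions would point toward rundown or a drug effect on dopamine neurons.
7. In separate recordings, compare capacitance-normalized responses to 1 and 10 µM dopamine, and check that tetrodotoxin and sulpiride each eliminate the residual IPSC.

Present the outcome as UK14,304-resistant D2 transmission, which is not necessarily a linear measure of release. Acknowledge that suppression may be partial, and that these drugs cannot tell you whether the fibers release norepinephrine or dopamine.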